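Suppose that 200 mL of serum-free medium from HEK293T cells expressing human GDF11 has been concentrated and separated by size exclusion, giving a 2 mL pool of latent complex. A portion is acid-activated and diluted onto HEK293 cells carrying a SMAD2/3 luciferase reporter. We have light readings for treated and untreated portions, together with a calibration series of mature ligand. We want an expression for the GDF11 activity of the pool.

Begin with what produces the light. After acid, the pool contains GDF11 activity G and background activity B, both in mature GDF11 equivalents. Background is possible because host proteins survive size exclusion and the reporter also detects TGFβ and activins. If the activities add, the response at dilution factor d is

R = f((G + B)/d),

where f is the standard curve. Direct interpolation therefore returns G + B. If the background is latent, both terms vanish without acid, and both scale with 1/d. Neither an untreated control nor a titration can separate them.

We need a second measurement that removes G alone. GASP1 at 100 nM does this, whereas follistatin and receptor kinase inhibitors may also remove B. With GASP1,

R′ = f(B/d), and so G = d × [f⁻¹(R) − f⁻¹(R′)].

This is the central result. Because f is nonlinear, conversion must precede subtraction. The procedure supplies these readings and tests the assumptions.

1. Obtain B independently by purifying 200 mL of empty-vector medium into the same fractions and the same 2 mL.
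2. Expose pool, mock and buffer to pH 2.5 for one hour and neutralize, retaining untreated portions.
3. Measure each with and without GASP1, below saturation so that f can be inverted. Verify complete blockade of a comparable dose of standard.
4. Calculate G. Additivity predicts the same value across dilutions and full recovery of standard added to activated mock.
5. Compare d × f⁻¹(R′) with the activated mock's equivalents, which should be similar. Mock activity absent from buffer suggests a source in the medium. If B dominates, purify further.
6. Bypass acid by adding latent pool to reporters transfected one day earlier with the protease TLL2. Include mock, GASP1 and cells without TLL2. This confirms the ligand's activity, although efficiency may differ.

Evidence about B is sparse and its source is unidentified, so determine it for every preparation. Calibrate with GDF11, since GASP1 also blocks GDF8 and their potencies can differ severalfold. Report G as GASP1-sensitive equivalents. It is not a released mass, because prodomain-bound ligand can be active.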